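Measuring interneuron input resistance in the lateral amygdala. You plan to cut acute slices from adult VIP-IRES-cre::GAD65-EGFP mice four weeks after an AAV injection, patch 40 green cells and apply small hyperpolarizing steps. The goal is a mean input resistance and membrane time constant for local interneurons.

An average over all 40 cells would mix interneurons with roughly ten principal neurons. In these slices, principal neurons make up about a quarter of patched green cells, and about a third of green cells stain for their marker, CaMKII. Check your colony by co-staining spare sections for CaMKII and GABA. Add depolarizing steps to every recording, classify the cell by its firing, and fill it with 0.2% biocytin to confirm its morphology wherever the fill is recovered. Average only the identified interneurons, and list principal and unidentified cells separately.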